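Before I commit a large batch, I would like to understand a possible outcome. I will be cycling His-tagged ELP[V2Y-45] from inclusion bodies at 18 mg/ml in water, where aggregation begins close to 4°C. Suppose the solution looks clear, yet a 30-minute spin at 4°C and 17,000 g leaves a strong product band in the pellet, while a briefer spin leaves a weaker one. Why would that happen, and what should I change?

Most people would first try dissolving the protein for longer, or would declare it insoluble. Yet a clear appearance does not rule out early aggregation, and calling it insoluble abandons good protein. The transition covers a range of temperatures and starts lower in concentrated solutions. This construct can stay mostly in the supernatant while losing more as the spin goes on, and 30 minutes can remove about a third.

The reason is not settled. Early aggregates may be sedimenting, but the increase with time could come mainly from the sample warming in the centrifuge.

You can address both by pre-chilling the rotor and spinning for 2 minutes at 4°C and 17,000 g. That can halve the loss, though its effect on purity is unknown. Measure the temperatures of matched aliquots after the short and long spins, and improve cooling if they have risen. Compare volume-matched pellets and supernatants on a gel before throwing anything out. Then run the large batch with the briefest spin that leaves it clean enough.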